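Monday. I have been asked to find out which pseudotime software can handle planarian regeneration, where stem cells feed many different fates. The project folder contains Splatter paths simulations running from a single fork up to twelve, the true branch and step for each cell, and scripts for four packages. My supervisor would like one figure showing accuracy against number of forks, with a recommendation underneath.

I could just run the scripts, but what else changes along that horizontal axis? Splatter makes each waypoint by applying expression changes to the previous one. Nothing tells a new branch to avoid the existing tree. With more forks, I should expect more tips and junctions lying beside segments they do not belong to. A package might bridge those gaps and score badly, while another barely reacts. My figure could end up ranking tolerance of short-circuits.

So my first job is to measure them. I will colour the embeddings by true branch and look for folding. Then I will build nearest-neighbour graphs and divide the edges between branches sharing no branchpoint by all edges. That ratio has not been validated, so I want it to agree with the pictures.

I need it for normalized expression as well as each embedding. If overlap appears everywhere, I blame the simulation. If it appears in just one embedding, I blame that embedding. Two or three dimensions may well be too few, so I will add more as the trees grow and see whether the answer shifts.

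Next come two plots: the ratio against fork count, and accuracy against the ratio within each count. The headline comparison gets only the levels where short-circuits are rare, with the cutoff taken from these plots. The remainder go in a separate panel.

That may leave only small trees, which is another reason to use a differently built simulator. I will try PROSSTT, apply identical checks, and fix cells per branch throughout.

For branch labels I will use normalized mutual information. For ordering I will use concordant minus discordant pairs, divided by their sum, along the longest true lineage.

I will recommend a package only if it stays ahead on separated trees from both sources. An advantage confined to folded trees matters only if our worms' cell states overlap similarly. I should ask whether convergence is something we mean to study, because then those trees stay in.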